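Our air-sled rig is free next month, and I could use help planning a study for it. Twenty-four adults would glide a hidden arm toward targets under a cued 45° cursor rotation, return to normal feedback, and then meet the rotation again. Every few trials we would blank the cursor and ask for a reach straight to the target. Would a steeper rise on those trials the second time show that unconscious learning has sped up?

Not safely. In adult reaching, such probes can rise faster even while the final aftereffect shrinks, although that early gain rests on borderline, after-the-fact evidence.

Replace the switching with a cursor clamped 15° off target, which participants ignore while reaching straight. End both exposures with ten no-feedback cycles through your targets. Compare cycles 3–7, the last ten clamp cycles and the first aftereffect cycle, expecting a second aftereffect roughly 3–5° smaller. Because washout feedback itself suppresses adaptation, add a group whose first clamp follows the same amount of normal-feedback sled practice.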